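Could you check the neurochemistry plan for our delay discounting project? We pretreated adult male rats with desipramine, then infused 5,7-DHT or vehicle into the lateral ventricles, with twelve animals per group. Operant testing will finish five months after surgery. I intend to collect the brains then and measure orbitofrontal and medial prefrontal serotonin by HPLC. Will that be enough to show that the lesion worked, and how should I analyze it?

Yes, assaying these animals at the end of testing is appropriate.

A five-month wait causes trouble when 5,7-DHT is infused directly into cortex. That route largely spares the raphe cell bodies, and orbitofrontal serotonin can return to sham levels by about three months, probably because axons regrow. Such experiments need a separate cohort collected during the decisive behavioral stage. Your infusions went into the ventricles, which also damages the cell bodies. Expect a large, lasting loss, on the order of 80% or more, and proceed with the rats you have.

1. Check the group size. For 80% power at a two-sided alpha of 0.05, you need about 16 × (SD/difference)² + 1 rats per group. Assuming an SD of 30 percentage points and a deliberately cautious deficit of 60 points gives five. Substitute your own assay's variability, but twelve should leave room for losses.
2. Collect the brains when testing ends. Alternate lesioned and vehicle animals so that time of day and handling are balanced.
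3. Dissect both regions on a cold surface using consistent landmarks. Freeze the samples promptly and store them at −80 °C.
4. Measure serotonin, noradrenaline and dopamine, with both groups represented in every HPLC run. The catecholamines tell you whether the lesion was selective, including whether desipramine protected the noradrenergic fibers.
5. Test the raw concentrations against those of the vehicle group, region by region. Another cortical area from the same rat cannot serve as a control, because ventricular infusion depletes serotonin widely.
6. Report each difference with its confidence interval, adding percent of sham for readability. State the route and the time since surgery.

If serotonin comes back close to vehicle levels, investigate the infusion and the assay, since full recovery would be unexpected with this route.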